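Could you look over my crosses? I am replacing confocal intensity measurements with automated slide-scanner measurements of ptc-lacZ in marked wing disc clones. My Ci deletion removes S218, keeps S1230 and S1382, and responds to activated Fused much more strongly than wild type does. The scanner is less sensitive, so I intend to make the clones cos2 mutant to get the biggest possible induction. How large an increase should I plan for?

Plan for no increase, and possibly a substantial drop. Without Cos2, Fused still roughly doubles intact Ci activity, but it often inhibits variants missing a site cluster, even hyperactive ones. Your retained sites probably need Cos2 to compensate for losing S218.

Scan smo and smo cos2 clones, each with and without activated Fused, alongside dose-matched wild-type Ci. Normalize to wild-type borders from the same experiment, subtract the matching baseline, and test two-sided. Wild type must rise without Cos2. Evidence for this reversal is limited, so check an S218 point mutant too.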